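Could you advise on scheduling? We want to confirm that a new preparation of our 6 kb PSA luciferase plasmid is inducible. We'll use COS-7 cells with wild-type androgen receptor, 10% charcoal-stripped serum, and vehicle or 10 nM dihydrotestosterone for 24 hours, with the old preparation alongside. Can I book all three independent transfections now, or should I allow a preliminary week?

With any single-dose test, I ask where the dose was established, since one set on a sensitive target can fall short for another. An inhibitor dose calibrated on the most sensitive proteasomes, for example, leaves a less sensitive subtype partly active.

For that to trouble you, your hormone would have to sit below this promoter's threshold. PSA can need far more than receptor affinity suggests, staying almost silent at 1 nM, where a tandem-element reporter responds well. Not every lab finds this, so check it if you later lower the dose.

At 10 nM, however, with your cells, serum and timing, strong PSA induction is the expected result. Book all three transfections and compare each preparation with its own vehicle wells.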